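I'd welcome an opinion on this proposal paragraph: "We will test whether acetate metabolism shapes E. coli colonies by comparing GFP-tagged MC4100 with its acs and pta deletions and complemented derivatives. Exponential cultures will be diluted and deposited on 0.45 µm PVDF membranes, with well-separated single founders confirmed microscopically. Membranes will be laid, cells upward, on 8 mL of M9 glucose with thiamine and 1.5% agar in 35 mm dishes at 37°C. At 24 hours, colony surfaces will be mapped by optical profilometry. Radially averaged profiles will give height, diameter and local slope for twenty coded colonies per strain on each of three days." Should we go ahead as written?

We can work upward from the agar to the measurement. Eight millilitres in a 35 mm dish gives a depth of roughly 8 mm, which is a generous reservoir for a few day-old colonies, so bulk glucose depletion and drying are unlikely to dominate. The membrane retains cells while passing glucose and acetate. It changes friction and wetting compared with bare agar, but every strain meets the same surface. MC4100 is also nonmotile, so effects of acetyl phosphate on flagella should not confuse the comparison.

Will acetate matter by 24 hours? With a doubling time of roughly an hour or a little more, we might expect colonies hundreds of micrometres across and tens of micrometres or more tall. Overflow metabolism and oxygen gradients are plausible at that size. Acetate reuse may still be modest, so a null result for acs would apply only to that age. The pta deletion may simply grow more slowly, but the profiles let us compare height against diameter, and complementation ties any difference to the gene.

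The optics deserve a closer look. A moist colony reflects somewhat like a curved mirror, and steep flanks can send light outside the objective. At a numerical aperture of 0.3, the limit is roughly 17 degrees, which a compact colony could easily exceed. Meanwhile, the white membrane scatters light back through the thin margin. Software may fill missing points with a smooth curve, and radial averaging cannot rescue a gap that runs around the whole colony. Apex height and diameter would probably survive, but slope errors could differ between strains.

I would go ahead with one precaution: we first map a few parent and pta colonies with interpolation off, and choose an objective that returns real measurements across their flanks. I am fairly confident in the biological design, while the size of the optical risk depends on the instrument.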